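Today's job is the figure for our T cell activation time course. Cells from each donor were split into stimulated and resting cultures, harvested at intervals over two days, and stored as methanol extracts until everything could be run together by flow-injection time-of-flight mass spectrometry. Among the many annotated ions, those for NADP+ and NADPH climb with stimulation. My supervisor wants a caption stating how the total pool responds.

I should repeat the key time points with fresh cells and a cofactor-preserving, targeted LC-MS assay before writing that caption. Donor pairing doesn't protect me here. Activation changes the extract itself, so degradation and ion suppression may differ within every pair, possibly enough to turn a fall into a rise. I have no good estimate of how likely that is.

Tonight I can look for contradictions among NADP precursors and pentose phosphate metabolites, though finding none would prove nothing.

For the repeat, I want about five replicates per condition. Rapidly collected cells go straight into cold acetonitrile:methanol:water (40:40:20, with 0.1 M formic acid). They get only three minutes on ice, as NADPH won't survive long in acid, followed by 9 µL of 15% ammonium bicarbonate per 100 µL. I'll spin cold and measure the same day, calibrating each form afresh.

Separate NADP+ and NADPH spikes will expose conversion and show whether resting and activated cells give closely matching recoveries. If they do, the protein-normalized molar sum decides my caption, and I'll mention any conflict with the screen.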